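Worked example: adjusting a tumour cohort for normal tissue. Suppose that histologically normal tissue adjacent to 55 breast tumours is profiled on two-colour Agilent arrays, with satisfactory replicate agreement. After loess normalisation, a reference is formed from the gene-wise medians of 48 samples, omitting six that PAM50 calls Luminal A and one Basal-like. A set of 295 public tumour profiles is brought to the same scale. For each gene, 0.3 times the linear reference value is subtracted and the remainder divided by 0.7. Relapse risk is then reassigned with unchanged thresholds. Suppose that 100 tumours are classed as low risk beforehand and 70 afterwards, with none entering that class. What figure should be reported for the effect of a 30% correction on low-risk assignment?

PAM50 and its risk thresholds were developed on bulk tumours, which already contained some normal tissue. The thresholds therefore assume ordinary admixture, which the corrected profiles no longer have. Subtracting a weakly proliferative reference will tend to raise proliferation scores, so movement out of the low-risk class is expected even among tumours originally classified appropriately. This matters for any claim of improved prognosis, but it does not invalidate a count of how many assignments change.

The seven omitted samples might also have shaped the reference. However, removing seven of 55 values moves each median by at most three and a half ranks, to somewhere between roughly the 44th and 56th percentiles of the original distribution. That small displacement enters the corrected linear value multiplied by 0.3/0.7, or about 0.43. It might move a few borderline tumours, but is very unlikely to account for 30 departures and no arrivals. Omitting samples that may contain tumour is also reasonable when the aim is to represent normal tissue.

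The figure to report is a 30% relative reduction in low-risk assignments, from 100 to 70. Across all 295 tumours, the low-risk share falls from 33.9% to 23.7%, or 10.2 percentage points, with none entering the class. This describes the sensitivity of classification to an assumed, uniform 30% normal contribution at fixed thresholds. Whether the new assignments predict relapse better is a separate question requiring outcome data.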